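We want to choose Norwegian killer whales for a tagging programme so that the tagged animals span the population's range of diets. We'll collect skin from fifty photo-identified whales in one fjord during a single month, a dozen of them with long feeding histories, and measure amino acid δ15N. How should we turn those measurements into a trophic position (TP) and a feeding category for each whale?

Sampling season is the obvious confounder, but a single month of collection holds it steady. The harder part is that you need an indirect index to supply both an absolute level and a fine distinction. Indices calibrated in other organisms can have the wrong scale, and even a well-scaled one can blur small contrasts.

Both happen here. The conventional glutamic acid–phenylalanine equation puts killer whales about two levels too low, and TP doesn't reliably pick out occasional mammal-eaters, so you could leave them untagged.

For the level, take proline and calculate TP = 1 + (Pro − Phe − 3.1)/4.5, keeping the same divisor for everyone. This behaves sensibly in Norwegian killer whale skin, but its success in other labs is patchy and it can put species in the wrong order. See whether your dozen come out about one level above their average prey, and rank only skin samples from this population.

For the category, don't count on threonine, despite its usefulness in teeth. Cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine by Euclidean distance and complete linkage. Name the clusters from the feeding histories, treat them as provisional guides to recent diet, and tag whales from each.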